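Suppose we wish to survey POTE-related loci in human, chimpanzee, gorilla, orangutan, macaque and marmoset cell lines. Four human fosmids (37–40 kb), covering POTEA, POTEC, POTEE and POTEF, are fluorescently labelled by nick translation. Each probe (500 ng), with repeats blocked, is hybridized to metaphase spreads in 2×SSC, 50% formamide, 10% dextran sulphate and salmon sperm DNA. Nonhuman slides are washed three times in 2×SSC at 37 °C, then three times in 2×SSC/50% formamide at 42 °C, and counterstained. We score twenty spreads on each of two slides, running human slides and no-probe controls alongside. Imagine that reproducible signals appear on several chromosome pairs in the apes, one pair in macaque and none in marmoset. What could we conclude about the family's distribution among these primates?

The marmoset blank depends on how much divergence your probes tolerate. Human noncoding DNA differs by roughly 1–3% from that of great apes, 6–7% from macaque and 11–13% from marmoset, and these fosmids are mostly noncoding. In 2×SSC/50% formamide, a perfectly matched fragment melts at roughly 55–60 °C, and each percent of mismatch costs about 1–1.5 °C. Your gentle 42 °C wash therefore leaves room for ape and macaque hybrids, but puts marmoset hybrids near their melting point.

Human BACs often work on marmoset, but a fosmid covers about a quarter as much sequence, and repeat blocking may remove half of that. Insertions and deletions reduce the target further. A single diverged copy could easily be invisible, and all four probes share this weakness. Human slides and no-probe controls do not test sensitivity in marmoset, and scoring more spreads would only reproduce the failure.

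The positive signals need a smaller qualification. POTE genes lie in segmental duplications, so a fosmid can detect accompanying duplicated sequence or pseudogenes, and neighbouring copies merge into one spot. This prevents you from counting genes, but is unlikely to erase the contrast between several chromosome pairs and one.

You could conclude that POTE-related sequence is dispersed over several chromosomes in great apes and detectable on one pair in macaque, consistent with expansion in the ape lineage. Marmoset should be reported as not detected, which establishes neither absence nor an origin after the split from New World monkeys. A diverged locus is quite plausible there. Search the marmoset assembly with POTE exons and protein sequences, check synteny to distinguish hits from other ankyrin-repeat genes, and confirm candidates by PCR or FISH with a marmoset clone. Comparable single-copy human fosmids on marmoset slides would show whether your assay can detect such a locus.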